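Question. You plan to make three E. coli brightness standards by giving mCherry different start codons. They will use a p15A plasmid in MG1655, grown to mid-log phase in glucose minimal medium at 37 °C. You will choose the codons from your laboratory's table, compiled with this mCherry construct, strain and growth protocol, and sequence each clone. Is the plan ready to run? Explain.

Model answer. The plan takes values from a table, so we should ask whether the cases behind the table differ from those being predicted. A calibration misleads when it carries properties of its source into a system that lacks them. For start codons, a change of coding sequence can be enough: strengths can move severalfold and swap order, probably because of mRNA folding and nearby alternative starts. Tuning a different gene would therefore call for randomizing its start codon and screening.

Here, however, the table describes the very gene being tuned, in the same plasmid, host and conditions. The standards simply recreate constructs that are already measured, so the plan is ready. Choose three well-separated values, build those variants, confirm their sequences and grow them as specified.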